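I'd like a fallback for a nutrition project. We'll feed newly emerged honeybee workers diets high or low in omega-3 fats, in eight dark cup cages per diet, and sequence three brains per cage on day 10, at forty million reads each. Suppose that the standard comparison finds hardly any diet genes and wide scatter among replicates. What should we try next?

Shallow sequencing is the usual suspect, but forty million reads is ample for this. I would look instead at what your replicates have in common, which is age and housing but not necessarily developmental progress. Treating two kinds of individual as one puts the difference between them into the error term, where it can bury a modest effect.

Your scatter could thus be bees at different stages of behavioral maturation. If their distribution also opposed the dietary response, you might wrongly decide that these fats do nothing to the brain.

A dark cage doesn't hold workers in step: by day 8 some are forager-like while others remain nurse-like, and hundreds of brain genes separate them. So identify each bee's state before choosing any more brains, and preferably before the first set. Collect extras randomly, note body and gut weights, score hypopharyngeal glands blind, and save unwashed abdomens at −80°C. A ten-minute hexane extraction and GC–MS will give hydrocarbon profiles to cluster with those of hive nurses and pollen foragers. Check that the forager-like group is lighter and has smaller glands.

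Next, test whether diet changes state, using all the randomly collected bees. If it does, that is part of your answer, so keep selection random and report adjusted and unadjusted results. If not, matching should sharpen the comparison, although that benefit hasn't been directly tested. Balance states between diets and fit diet, state and batch, with cage nested in colony.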